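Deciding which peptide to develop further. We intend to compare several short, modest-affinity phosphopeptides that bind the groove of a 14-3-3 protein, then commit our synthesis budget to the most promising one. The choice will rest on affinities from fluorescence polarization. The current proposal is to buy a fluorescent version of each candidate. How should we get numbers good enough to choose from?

1. Label one tighter groove ligand that stays soluble. Weak candidates make mostly unbound tracers, and experience shows that dyes can spoil solubility.
2. Measure its Kd and set 14-3-3 at half-maximal binding, so displacement is visible.
3. Titrate each candidate unlabeled. Require a sigmoidal polarization drop, absent with a nonbinder, because this approach, established for yeast kinetochore peptides, needs validating here.
4. Keep one displacing candidate as the positive control, so runs are comparable.
5. Fit a competition model for approximate affinities, and fund the candidate that clearly binds best.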